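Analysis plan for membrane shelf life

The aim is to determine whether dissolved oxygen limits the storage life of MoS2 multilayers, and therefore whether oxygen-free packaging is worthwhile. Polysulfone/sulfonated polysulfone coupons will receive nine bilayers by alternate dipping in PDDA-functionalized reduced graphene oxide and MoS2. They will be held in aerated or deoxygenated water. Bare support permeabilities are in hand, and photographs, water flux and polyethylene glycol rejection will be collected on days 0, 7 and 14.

Fading and leakage can be attributed to oxidation only if the coating has stayed on its support. Never-dried films can partly detach in water and produce both symptoms, so a direct comparison of freshly rinsed coupons could misdirect the packaging decision.

All coupons in the main comparison will therefore be dried for 10 minutes at 60 °C between the final rinse and first storage. Complete drying will be avoided because it destroys support permeability. Day 0 measurements will follow this step, so that its expected cost, around a fifth of the permeability, is not counted as aging.

Because support for this treatment is visual and limited to one condition, extra undried coupons will be soaked alongside. Every vessel will be inspected for floating film and every coupon for bare patches. Detachment will be reported as a separate failure, and if dried coupons shed film, the treatment will be adjusted before proceeding.

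The primary outcome will be the change in steady-state rejection, since high flux does not establish integrity. Oxygen-free packaging will be recommended only if attached coatings lose more rejection in aerated water.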